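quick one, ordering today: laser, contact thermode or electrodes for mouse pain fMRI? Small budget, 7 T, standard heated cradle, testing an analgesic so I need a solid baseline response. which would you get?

I'd get electrodes. They are the cheapest option, have precise timing and are the easiest to get working at 7 T. Order a constant-current isolated stimulator with a TTL trigger, nonmagnetic needle electrodes (about 30 gauge, platinum, with spares), twisted leads and a filter for the penetration panel.

For a solid baseline:

1. Insert two needles under the hindpaw skin, 2 to 3 mm apart, and tape the leads down.
2. Start with 0.5 ms pulses at about 5 Hz, in 15 to 20 second blocks with at least 60 seconds of rest.
3. Pilot 0.5 to 2 mA and choose a reliable but submaximal current, so the drug has room to show an effect.
4. Use steady, light isoflurane, around 1.1 to 1.3%. Medetomidine and ketamine are analgesic and would muddy your comparison.
5. Check belly temperature over the cradle's pipes with a thin fiber-optic probe calibrated in the magnet. Floor heating can make that skin painfully hot at normal rectal temperature, which may blunt paw responses, though this is unproven for fMRI. Above about 39 °C, enclose the mouse in air near 36 °C and turn the floor down.
6. Include a vehicle group, because responses can fade with time, and a positive control such as morphine.

The catch is that current also activates touch fibers, and strong stimuli can raise blood pressure and produce widespread BOLD changes, so record heart rate and ideally pressure.

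If your drug targets heat transduction, such as TRPV1, or peripheral inflammation, buy an MR-compatible thermode instead and start around 46 °C measured at the skin, since electrodes bypass the nerve endings. A laser suits brief, touch-free heat pulses, but adds cost, safety requirements and burn risk.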